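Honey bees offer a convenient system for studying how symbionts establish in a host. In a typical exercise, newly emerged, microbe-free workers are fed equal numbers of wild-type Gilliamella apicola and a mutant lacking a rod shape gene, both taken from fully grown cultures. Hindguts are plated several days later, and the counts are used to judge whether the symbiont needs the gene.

Equal recovery would leave the question open. Shape mutants can appear normal once growth stops, and feeding them in that state may conceal a large disadvantage. Evidence for this is limited and comes from mice, so it must be checked in bees. Examine both strains microscopically during exponential growth and in stationary phase, and feed separate groups a mixture from each phase at equal viable doses. Divide each bee's mutant-to-wild-type ratio by that of its feed, and compare the logarithms between groups. Judge the gene's contribution small only when both indices are near one.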